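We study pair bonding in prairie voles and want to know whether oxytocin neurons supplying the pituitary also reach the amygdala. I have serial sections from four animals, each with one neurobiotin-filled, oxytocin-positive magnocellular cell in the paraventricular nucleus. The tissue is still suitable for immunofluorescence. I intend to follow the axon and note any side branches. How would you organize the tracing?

Start with every process on the soma and proximal dendrites, because an amygdala projection need not branch from the pituitary axon. Rat vasopressin magnocellular cells can issue several independent axon-like processes, which your plan would overlook. The evidence is sparse and may not apply to vole oxytocin cells, so test it in each fill.

Photograph each origin through focus to exclude a neighbor's fiber, then trace the entire process before assigning its identity. Stain candidates for vesicular glutamate transporter 2 before any permanent development.

Keep four columns. The first holds main axons bound for the median eminence, and the second holds their collaterals. The third holds independent processes that carry the transporter, keep their diameter over long distances, or divide profusely into fine beaded strands. The fourth holds short beaded dendritic offshoots, which remain undecided.

Examine the amygdala even if a fiber seems to stop at the internal capsule, since label can resurface beyond myelinated tracts. Describe such a link as inferred. Present origins and branch points as lower bounds, both including and excluding the fourth column.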